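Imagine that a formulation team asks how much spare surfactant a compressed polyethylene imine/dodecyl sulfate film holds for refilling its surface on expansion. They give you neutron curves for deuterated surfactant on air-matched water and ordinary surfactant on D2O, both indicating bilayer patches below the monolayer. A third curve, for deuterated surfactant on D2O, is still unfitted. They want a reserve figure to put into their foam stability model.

Fit the patches separately for each isotopic composition before calculating any reserve. Coverage near 40% in two contrasts can be undetectable in that third one, so a pooled figure could mislead the foam model.

Simulate from zero upward, then free the bilayer and its attached polymer fractions, allowing both to vanish. Hold thicknesses and monolayer parameters in common, and accept separate fractions only if the fit clearly improves.

Label each reserve with its composition. Zero means unresolved, and transfer to ordinary water is uncertain, so check repeat films by ellipsometry, including the team's actual formulation.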